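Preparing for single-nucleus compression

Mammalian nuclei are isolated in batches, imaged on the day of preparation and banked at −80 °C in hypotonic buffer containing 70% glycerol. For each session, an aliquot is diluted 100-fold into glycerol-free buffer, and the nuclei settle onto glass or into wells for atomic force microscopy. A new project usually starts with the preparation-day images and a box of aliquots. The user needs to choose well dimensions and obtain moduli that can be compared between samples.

1. Take your dimensions from thawed nuclei. Divide one preparation and measure at least 20 fresh and 20 thawed, in the final buffer on the working surface. Although dilution restores the buffer, more than half the nuclear volume can remain lost. Repeat at your usual delay after thawing, since slow recovery is an open question.

2. If you must plan before measuring, multiply fresh width by 0.74 and fresh height by 0.67. Add clearance afterwards, so that it applies to the object you will load. These factors rest on thin evidence, and the mechanism is unknown, so replace them with your own. They do not cover fixed nuclei, nuclei frozen within cells or other storage media.

3. Record width and height separately, because attached nuclei flatten and suspended ones may be rounder. For width, average the long and short optical axes. For height, subtract the AFM contact position on nearby substrate from that on the nucleus, or use a calibrated image stack.

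4. Choose wells from the whole thawed distribution. Individual widths differ by several micrometres, so you may need more than one size.

5. Fit each compression with that nucleus's own geometry, since borrowed dimensions bias the modulus. Taking R as half the width and h as the height, calculate the adhesive contact radius as √(R(2R − h)). Enter it in a two-plate contact model that includes adhesion.

6. Compare moduli only at matching storage history, indentation and frequency, and plot them against size. Apparent modulus tends to vary roughly as R^−2.2, so shrinkage might double it. That is an extrapolation across cell lines, so include a fresh control.

7. Keep measuring size even when the curves look normal. A shrunken nucleus can still give the familiar softer, more viscous response at shallow indentation.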